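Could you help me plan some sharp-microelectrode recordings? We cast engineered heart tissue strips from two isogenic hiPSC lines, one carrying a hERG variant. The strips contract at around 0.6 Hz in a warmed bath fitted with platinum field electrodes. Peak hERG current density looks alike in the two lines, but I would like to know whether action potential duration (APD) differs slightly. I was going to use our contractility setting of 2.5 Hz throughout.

Give the strips' own beats the same standing as the driven ones. A variant that closes hERG sooner can leave tissue more depolarised late in diastole, probably altering the channels available for the next beat. A field pulse can pre-empt that drift just as a pipette pulse can. At 2.5 Hz you also risk losing the very strips with the longest APD.

1. Declare two endpoints beforehand, spontaneous APD90 and APD90 at 1 Hz, and correct for both tests.
2. Once an impalement is stable, record for 1–2 minutes with the stimulator off and no injected current.
3. Drive at 1 Hz until APD settles, allowing about a minute. Find each strip's field threshold and start at 1.2–1.3 times that. If native beats break through, use the slowest rate that controls both lines.
4. Go slower where the intrinsic rhythm permits, perhaps to 0.8 Hz. Then try 2, 3 and 4 Hz as secondary conditions, reporting the proportion of strips that follow each.
5. For every condition, average ten or more stable beats in a row. Measure APD20, APD50, APD90, cycle length, amplitude and maximum upstroke velocity, keeping clear of the stimulus artefact.
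6. Read both the diastolic trough and the take-off voltage immediately before the upstroke or pulse. Troughs can match while take-off differs.
7. If APD differs only without stimulation, examine rate. It is an unlikely explanation if the longer-APD line beats at least as fast. If that line is slower, compare strips with overlapping cycle lengths. Check any correction formula against your paced data, as it may overcorrect.
8. Look for a raised take-off, slower upstroke and longer APD20, with the take-off gap closing under pacing. Follow up by measuring hERG deactivation, which can differ despite equal current density.

The supporting evidence is narrow, and pacing does not always conceal a difference. Recording both modes in each impalement will show whether it does in your strips.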